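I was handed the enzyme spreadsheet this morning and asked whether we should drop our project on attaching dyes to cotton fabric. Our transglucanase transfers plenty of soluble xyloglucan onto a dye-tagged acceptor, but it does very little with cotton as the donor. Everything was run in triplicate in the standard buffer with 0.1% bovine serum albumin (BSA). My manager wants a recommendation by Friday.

Cotton gives signal only where enzyme reaches chains, and at 0.1% BSA ours may be stuck on the fibres. About 3% can lift that signal substantially while hardly affecting xyloglucan. That isn't established for every enzyme, so I'll titrate 0–10% on both donors. At each level, I'll also leave enzyme on damp cotton overnight without acceptor, elute for six hours, and divide the eluate's activity on xyloglucan by a cotton-free control's. Rising recovery would support sticking. My recommendation will use the lowest dose giving near-maximal cotton activity.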